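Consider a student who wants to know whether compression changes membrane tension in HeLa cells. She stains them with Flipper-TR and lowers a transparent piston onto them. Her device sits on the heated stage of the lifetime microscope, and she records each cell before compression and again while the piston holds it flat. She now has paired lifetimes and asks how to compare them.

The usual approach is to compare live readings, and its weakness is that cells can recover between the squeeze and the image. When that gap is unavoidable, we stain them alive and fix them while still perturbed, alongside an osmotic control. But notice where her piston is during acquisition. It is still pressing on the cells, so there is no gap. She should subtract each cell's baseline from its compressed lifetime and summarize those differences across independent dishes. Fixation would only cost her the ability to follow each cell.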